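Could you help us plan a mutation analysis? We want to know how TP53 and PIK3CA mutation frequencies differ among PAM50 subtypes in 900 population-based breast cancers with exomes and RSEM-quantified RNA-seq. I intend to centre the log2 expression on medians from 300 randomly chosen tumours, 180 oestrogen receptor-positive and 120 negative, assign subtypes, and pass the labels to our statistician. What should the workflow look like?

Those 300 randomly chosen tumours will help decide who lands in each column of your mutation table. Even with a matched subset that large, another draw changes roughly 5% of RNA-seq calls. The reference moves, tumours nearly tied between two centroids switch subtype, and their mutations go with them.

Keep your planned run as a starting point, assigning each tumour by its highest Spearman correlation. Next, take the uncentred, uniformly normalised log2 values for all 900 and find each gene's mean within each subtype. Average these means with equal weights, so that Luminal A counts no more than HER2-enriched. Exclude Normal-like from this average if you have few. Subtract the resulting reference from the uncentred values and assign subtypes afresh. Expect only about 1–2% of these calls to vary between runs.

Archive the reference for later tumours with the same RSEM processing and normalisation. Give your statistician the second-round labels, with near-ties flagged, and have the TP53 and PIK3CA frequencies calculated from those.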